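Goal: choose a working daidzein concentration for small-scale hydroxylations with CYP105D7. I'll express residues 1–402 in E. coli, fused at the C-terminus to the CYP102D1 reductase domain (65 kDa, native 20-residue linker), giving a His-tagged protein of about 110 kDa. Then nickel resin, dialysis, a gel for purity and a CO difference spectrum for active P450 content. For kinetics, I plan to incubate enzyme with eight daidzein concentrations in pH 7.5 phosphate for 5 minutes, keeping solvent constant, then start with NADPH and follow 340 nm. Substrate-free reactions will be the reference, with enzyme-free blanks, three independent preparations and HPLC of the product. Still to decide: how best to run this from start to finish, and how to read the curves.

The reductase is larger than the P450, so could it distort the pocket and shift the apparent affinity? The pocket lies inside an independently folding domain, on the opposite side of the haem from where the reductase docks, and a 20-residue linker leaves room for both. More decisively, the hydroxylations will use this same fusion, so any shift belongs in the number I want.

Express at about 18–20 °C with 5-aminolevulinic acid, purify cold and dialyse out the imidazole, which can bind haem. Confirm the 110 kDa band and dose each preparation by its CO spectrum, using 91 mM⁻¹ cm⁻¹ for A450 minus A490.

Start with eight concentrations from roughly 2 to 150 µM in 1% DMSO, checking that the highest stay dissolved. Preincubate at a fixed temperature, add about 200 µM NADPH and adjust the enzyme to give linear rates with under 10% daidzein conversion. Convert slopes using 6.22 mM⁻¹ cm⁻¹, correct for the enzyme-free blanks and subtract the substrate-free rate. Quench matched samples at known times for HPLC against a 3′-hydroxydaidzein standard.

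Fit each preparation separately to the Michaelis–Menten equation and report the mean and spread of apparent Km and kcat. Product formed divided by total NADPH consumed gives the coupling efficiency. If the two readouts disagree, follow the product curve. A curve that is still rising needs a wider range if solubility permits, while a downturn in clear solution suggests substrate inhibition.

For an ordinary saturating curve, I will work at about five times the apparent Km, which gives roughly 83% of the maximum rate, or at the highest soluble concentration if that is lower. If the curve turns down, I will use the concentration at its peak.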